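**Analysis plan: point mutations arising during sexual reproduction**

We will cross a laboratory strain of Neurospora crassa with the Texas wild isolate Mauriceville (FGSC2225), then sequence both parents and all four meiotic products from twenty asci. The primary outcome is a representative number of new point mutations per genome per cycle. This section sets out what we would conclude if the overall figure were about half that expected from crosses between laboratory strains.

A halved overall figure will not be read as a general reduction in mutation. The Mauriceville genome undergoes very little repeat-induced point mutation (RIP) even with a proficient partner, acquiring about 5 point mutations per cycle against a proficient average near 135. Pooling the parents is therefore enough to produce that result.

The analysis will proceed by parent:

1. Each new mutation will be assigned to a parental genome using the surrounding inherited variants.
2. Read coverage will be assessed in each parent's duplicated sequence, since repeats that map poorly can lower a count.
3. Within well-covered duplications, clustered C-to-T or G-to-A changes will be scored as evidence of RIP.
4. A genome contributing almost none of these changes across the asci will be excluded from the representative rate. Unequal totals alone will not justify exclusion, because proficient strains vary widely.

If only the laboratory parent shows substantial RIP, the primary outcome will be its own mutations per ascus, with no division by two. Mauriceville's count will be reported on a separate line.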